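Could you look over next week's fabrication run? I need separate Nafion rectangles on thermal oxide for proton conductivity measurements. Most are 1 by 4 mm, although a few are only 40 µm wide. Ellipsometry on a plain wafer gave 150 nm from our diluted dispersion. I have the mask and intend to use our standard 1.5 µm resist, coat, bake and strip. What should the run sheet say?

Change the resist to a 15–20 µm layer, for example AZ 4620. Wells that deep help each rectangle dry apart from the surrounding Nafion.

The likely reason is that the walls have to divide a liquid. Your 150 nm reading represents around 50 µm of dispersion at 0.3% solids by volume. A 1.5 µm wall would surface very late, risking a continuous membrane that rips during stripping.

For the rest of the sheet, specify one part 5% Nafion to five parts isopropanol, a 3–10 second spin at 750–1000 rpm, and 20 minutes of convection baking at 120 °C.

Rehearse on a spare piece to settle the stripping solvent, time and agitation. Include the 40 µm rectangles. Their width approaches the wall height, and the only support for this process is one laboratory's work at millimetre scale and above.

Tally absent or connected rectangles and scan their edges for rims. Should Nafion span the walls, apply less before lowering them. Finally, remeasure thickness within the rectangles, since wells may retain extra dispersion and your conductivity calculation depends on that value.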